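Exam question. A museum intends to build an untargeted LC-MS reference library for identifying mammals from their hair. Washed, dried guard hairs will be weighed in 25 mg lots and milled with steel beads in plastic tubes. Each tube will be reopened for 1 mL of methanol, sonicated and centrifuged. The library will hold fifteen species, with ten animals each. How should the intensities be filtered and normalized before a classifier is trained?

Model answer. The analysis assumes that the extract represents the specimen, yet it is made inside a vessel freshly worn by grinding. Plastic that has been scuffed yields contaminants to organic solvent. These both add signals and can weaken others, and data processing can undo only the additions.

In this plan, the beads scratch the tubes, whatever their grade, and methanol extracts the scratched walls along with the hair. Dividing by 25 mg and filtering against blanks would give tidy fingerprints from which useful species markers might already be missing. Two species could then be judged indistinguishable when they are not.

Sound normalization therefore starts at the bench. Transfer each dry powder to a clean, tared tube before adding the methanol, leaving the beads and any clinging residue behind, with no scraping or rinsing. Record the mass delivered and use it as the denominator for every feature in that sample. The starting mass would now be wrong, because it includes powder that was never extracted. Run blanks through milling, a mock transfer and all later steps, discard features below three times their blank intensity, and train the classifier on the remaining intensities per milligram of transferred powder.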